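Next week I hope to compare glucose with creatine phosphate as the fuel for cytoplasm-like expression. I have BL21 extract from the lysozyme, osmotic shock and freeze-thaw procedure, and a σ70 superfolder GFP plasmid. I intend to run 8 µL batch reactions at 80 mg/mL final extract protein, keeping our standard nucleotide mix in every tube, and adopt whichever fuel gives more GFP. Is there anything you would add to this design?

Give each fuel its own best nucleoside triphosphate (NTP) level before comparing them. The optimum moves upward as extract becomes more concentrated, and it differs between fuels, so your design would rank two handicapped reactions.

Call 1.0 mM each of ATP and GTP with 0.67 mM each of CTP and UTP 1×. With creatine phosphate, use 2×. At 1× you would get about a fifth of the dilute yield, while 2× roughly triples that and 3× offers nothing more. With glucose, titrate from 1× to about 6× at 80 mg/mL. If, as seems likely, dense extract drains nucleotides faster, the supplement works by keeping enough adenine nucleotide available for energy regeneration.

For each fuel, include a 20 mg/mL benchmark at 1×, since more NTP inhibits dilute reactions. Also try a concentrated 1× tube with reduced magnesium, to see whether that is enough by itself.

Concentrated extract is strongly autofluorescent, so run unboiled samples on SDS-PAGE and read the fluorescent band against purified GFP. Then choose the fuel with the higher yield at its own optimum.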